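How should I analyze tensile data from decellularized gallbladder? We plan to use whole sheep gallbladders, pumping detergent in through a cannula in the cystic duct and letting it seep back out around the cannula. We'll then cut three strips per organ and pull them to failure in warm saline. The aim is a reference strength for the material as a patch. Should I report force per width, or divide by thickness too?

Best answer: Both numbers depend on an earlier step, in which you pump into a blind pouch and leave only a crevice for the return. Pressure builds under those conditions and turnover is sluggish, so a soft wall may be changed before it is ever tested.

Rat bladders perfused until they fill become thinner and lose about half their collagen, probably from stretching, while retaining extra DNA. For gallbladder this is only a suspicion. But if your duct throttles the outflow, force per width could read low, and dividing by a reduced thickness could disguise the damage. Neither would be a fair reference value.

The remedy in rat bladder is to cut off the apex, so try removing the tip of the fundus, opposite your cannula. Detergent should cross the lumen and fall out without swelling the organ. Pilot this against the closed setup at matched flow and times, comparing thickness, nuclear staining, and DNA and collagen per dry weight with native wall. Adopt whichever clears cells while preserving the wall, and then report both strength measures, averaging strips within each organ.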